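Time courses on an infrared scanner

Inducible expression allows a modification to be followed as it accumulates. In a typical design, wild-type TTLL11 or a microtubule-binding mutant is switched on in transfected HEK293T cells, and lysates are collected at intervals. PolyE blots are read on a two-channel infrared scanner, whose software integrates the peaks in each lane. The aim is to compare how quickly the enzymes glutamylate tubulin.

Set the integration window from a β-tubulin antibody in the second channel, and locate α by reprobing. Between them runs an unidentified TTLL11 substrate that binding mutants still glutamylate. Integrating the whole cluster, or the first peak below α, can therefore give a defective mutant a convincing rising curve. Subtracting time zero fails because this signal also follows induction. Plot only β polyE divided by total tubulin, at comparable enzyme expression, and rerun samples whose peaks merge. The middle band has been described only qualitatively, so track it separately at every time point.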